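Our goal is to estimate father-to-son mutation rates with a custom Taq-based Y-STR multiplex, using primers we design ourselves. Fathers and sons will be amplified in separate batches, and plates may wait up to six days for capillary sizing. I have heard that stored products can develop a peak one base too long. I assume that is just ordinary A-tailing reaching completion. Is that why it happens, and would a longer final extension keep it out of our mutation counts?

Freeze every plate at −20°C straight after cycling, and do not lengthen the final extension.

The peak comes from Taq that remains active in the finished reaction. The more plausible account is that it puts a second untemplated base on fragments that already have their A, though your explanation remains possible. Stabilization works in both cases, whereas long final extensions increase the longer peak.

In the Y43CS kit, that peak grows even at 4°C and replaces susceptible alleles within days at room temperature. Should your multiplex prove susceptible, a father and son with identical alleles could appear different simply through unequal storage. Most real mutations change a whole repeat, but a count of all discordant calls would include these artifacts and inflate your rate.

1. Make stabilization part of the PCR protocol. Freezing holds for at least a week. Where it is inconvenient, immediately add EDTA to about 3 mM final, or 30 µL formamide per 10 µL product.

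2. Test the multiplex. Inject a control as soon as it is amplified, and divide the remainder into a stabilized aliquot and an untreated one. After the longest, warmest wait you realistically expect, run both. A longer peak confined to the untreated aliquot identifies an affected locus. If neither changes, that storage is adequate for this artifact.

3. At affected loci, remove any adenylation-promoting 5′ AT tails from the unlabeled primers. This suppresses the shift for at least a day at room temperature. Keep stabilizing, because other 5′ ends also permit it and more loci become involved with time.

4. Avoid excess Taq. Using less reduces the peak but does not abolish it.

5. Reamplify both members of any discordant pair and run them immediately. A fully converted allele gives one clean peak, so appearance cannot clear it.

Count as mutations only the differences that persist in those fresh runs.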